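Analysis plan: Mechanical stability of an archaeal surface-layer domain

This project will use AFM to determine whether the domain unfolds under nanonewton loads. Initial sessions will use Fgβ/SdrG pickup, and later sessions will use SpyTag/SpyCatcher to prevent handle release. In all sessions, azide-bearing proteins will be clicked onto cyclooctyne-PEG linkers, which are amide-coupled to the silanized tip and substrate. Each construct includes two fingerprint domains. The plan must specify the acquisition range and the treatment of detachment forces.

We will use the standard high-force settings, with headroom above 2 nN, for both handles. A lower ceiling with covalent pickup would be expected on fresh maleimide-thiol anchors, which appear to strengthen through ring hydrolysis during repeated reversible pulls and have little chance to do so in a single pull. Our click and amide attachments contain no such adduct, so no conditioning step is needed. We will select single tethers by fingerprint, compare median and upper-percentile forces at matched loading rates, and limit stability claims to the loads attained.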